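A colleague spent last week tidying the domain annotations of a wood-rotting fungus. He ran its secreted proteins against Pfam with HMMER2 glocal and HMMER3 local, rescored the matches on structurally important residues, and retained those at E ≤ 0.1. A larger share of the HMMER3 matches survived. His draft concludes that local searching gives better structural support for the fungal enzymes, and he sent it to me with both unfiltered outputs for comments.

My review was that the conclusion does not follow, because incorrect matches would show the same pattern. Once rescored, HMMER3's reported wrong-superfamily hits generally look more significant than HMMER2's. Its reporting of prefiltered, high-scoring fragments probably contributes, although the cause is unsettled.

I asked him to put proteins of known superfamily through both pipelines unchanged. After assigning each superfamily all its corresponding models, he should treat matches to other models as negatives. For each program, he should plot the fraction of reported negatives at or below each fold-critical E-value and read off the threshold at a common target, such as 1%. He should be prepared for HMMER3's threshold to fall two to three orders of magnitude below HMMER2's, with both far under 0.1.

Once he has checked error rates and sensitivity on withheld superfamilies, he can filter the fungal matches again and give numbers alongside percentages. Until then, the sentence favouring local searching should come out, since survival at a shared threshold cannot establish which program is more accurate.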